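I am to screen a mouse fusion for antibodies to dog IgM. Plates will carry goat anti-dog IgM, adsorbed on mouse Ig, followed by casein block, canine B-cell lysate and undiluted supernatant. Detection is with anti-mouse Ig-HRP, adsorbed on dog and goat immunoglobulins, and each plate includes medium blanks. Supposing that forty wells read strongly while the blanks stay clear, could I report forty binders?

My first thought is conjugate sticking to the dog antigen, but that would colour the medium blanks too.

I am less comfortable that the coat is meant to catch one molecule while my samples may contain its close relative. A polyclonal reagent often recognises features that relatives share, and adsorption removes only the antibodies for which the adsorbent offers enough targets. If the detector also sees the relative, catching it looks like success.

Here the relative is mouse IgM, which is scarce in an adsorbent made mostly of IgG. My forty could therefore include every IgM secretor in the fusion, whatever it recognises.

Anti-human IgM serum can bind mouse IgM despite adsorption on mouse Ig, probably through shared μ-chain epitopes, so a strong well may show only that the clone makes IgM. For anti-dog serum this is a suspicion. I'll test irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, and on uncoated wells. An IgM signal that needs the coat but no lysate would confirm it.

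I'll also screen in parallel with protein G-HRP, which ignores mouse IgM, coating those plates with F(ab')2 capture antibody because protein G binds intact goat IgG. The original detector stays, to pick up weak IgG hits. After isotyping, I'll report as IgG candidates the wells that react with both detectors and go blank without lysate.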